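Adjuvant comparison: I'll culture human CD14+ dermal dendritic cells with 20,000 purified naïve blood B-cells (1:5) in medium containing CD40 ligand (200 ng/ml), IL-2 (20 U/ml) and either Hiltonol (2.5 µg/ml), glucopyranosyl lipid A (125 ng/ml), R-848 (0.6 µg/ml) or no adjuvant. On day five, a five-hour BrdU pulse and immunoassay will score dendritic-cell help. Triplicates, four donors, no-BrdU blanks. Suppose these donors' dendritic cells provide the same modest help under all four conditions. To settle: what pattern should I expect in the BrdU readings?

Equal help would give equal BrdU readings only if the adjuvants acted solely through the dendritic cells. Here they share a well with the B-cells for five days, so I need to ask which ones the B-cells can sense themselves.

Human naïve B-cells have very little functional TLR4 or TLR3, so I expect little direct effect from glucopyranosyl lipid A or Hiltonol. R-848 is different because it activates TLR7, which B-cells do express. Naïve cells have modest levels and respond weakly to R-848 alone, which makes me wonder whether the effect is negligible. But these cells also receive CD40 ligand, IL-2 and dendritic-cell support, and CD40 and TLR7 signals cooperate to drive division. The dose, roughly 2 µM, is in the active range. Against only modest help, that extra proliferation should be visible, and no-BrdU blanks cannot identify its cause.

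I also wonder whether the dendritic cells could incorporate BrdU themselves, but they are few and essentially nondividing, so I can dismiss that.

I therefore expect R-848 to give the highest reading, with Hiltonol and glucopyranosyl lipid A close to the no-adjuvant level, although the size of the gap will vary by donor. That would look like better dendritic-cell help even though help is identical. To separate the two, I would run B-cells without dendritic cells in all four conditions, keeping CD40 ligand and IL-2. I would also pretreat dendritic cells with each adjuvant and wash thoroughly before adding B-cells, since simple subtraction would miss any synergy.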